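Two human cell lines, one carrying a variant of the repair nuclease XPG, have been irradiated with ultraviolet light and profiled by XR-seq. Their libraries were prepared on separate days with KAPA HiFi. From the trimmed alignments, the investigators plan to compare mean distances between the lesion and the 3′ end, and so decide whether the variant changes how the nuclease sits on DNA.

Consider two routes from fragment to read. A ligated fragment carries an adapter, and trimming exposes its true end. An unligated fragment can also amplify if the primer binds insert bases resembling the adapter's start. Trimming removes those bases, shortening the read by roughly three or more nucleotides.

If a fraction f of reads loses d nucleotides on average, the mean distance falls by f × d. Unequal f between libraries can therefore imitate altered nuclease placement.

The second route leaves evidence, because the removed bases remain in the reference. Let m(L) be the fraction of reads of length L whose next three genomic bases, respecting strand, equal the adapter's first three. With background frequencies p1, p2 and p3 for those bases, enrichment is:

E(L) = m(L) / (p1 × p2 × p3).

Chance gives about one, whereas mispriming raises E most at short lengths. Given that pattern, discard matching reads at every length in both libraries, along with matching background sites. Individual losses are unknown, so the ends cannot be restored. About 1–2% of genuine cuts are sacrificed. Compare distances using the remaining reads.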